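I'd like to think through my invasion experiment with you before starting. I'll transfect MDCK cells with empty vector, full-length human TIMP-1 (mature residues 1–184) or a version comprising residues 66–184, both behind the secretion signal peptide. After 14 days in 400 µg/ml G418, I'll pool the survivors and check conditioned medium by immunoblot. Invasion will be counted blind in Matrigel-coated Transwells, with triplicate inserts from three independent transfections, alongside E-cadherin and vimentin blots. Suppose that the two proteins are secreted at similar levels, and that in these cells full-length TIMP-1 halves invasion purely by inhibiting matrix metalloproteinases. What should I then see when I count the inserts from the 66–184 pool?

You should see about as many invading cells as with empty vector, and so roughly twice as many as with full-length TIMP-1. If you set vector to 100%, that means about 50% for full-length and about 100% for 66–184, within the scatter between transfections.

The thing I'd ask is whether the fragment could keep enough inhibitory activity to pull that count down, since it still contains part of the N-terminal inhibitory domain, which runs to about residue 125. For that to happen, it would need to block the MMP active site. TIMP-1 does this with its extreme N-terminus: Cys1 coordinates the catalytic zinc through its amino and carbonyl groups, and the next few residues lie along the substrate cleft. Your truncation removes all of that.

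Could the remaining contact residues, around 66–70, manage alone? They work as part of a ridge tied to the N-terminus by the Cys1–Cys70 disulfide. That bond is lost, as are Cys3–Cys99 and Cys13–Cys124, along with much of the domain's barrel, so there is no ridge left to present. The C-terminal domain may still bind the hemopexin domain of proMMP-9, but that contact doesn't block the catalytic site. Residual inhibition is therefore not a realistic reason to expect reduced invasion here.

The rest follows from your assumptions. The two proteins are secreted at similar levels, all three pools have been through the same selection, and MMP inhibition is the only route by which TIMP-1 affects invasion. The fragment lacks that activity, so its inserts should look like the vector inserts. Average the triplicates within each transfection and compare the pools using the three transfections as your replicates.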